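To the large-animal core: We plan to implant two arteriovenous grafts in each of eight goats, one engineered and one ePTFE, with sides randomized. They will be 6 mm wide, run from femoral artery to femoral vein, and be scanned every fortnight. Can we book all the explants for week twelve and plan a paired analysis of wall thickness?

Reply: Before booking a two-sided study, we ask whether the two veins jointly drain one vital organ, since narrowing both would leave it without a reserve. That is the difficulty with carotid-to-jugular grafts in goats, where either material can constrict the outflows and bring on brain edema by about week four. Reports conflict, so neck studies should favor one graft and check both jugulars.

Your shunts empty into the veins of separate hind limbs. They may develop local stenosis, but they leave the drainage of the head intact. Keep both grafts in each goat, with your fortnightly scans and routine care. Book week twelve and analyze the pairs as planned.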